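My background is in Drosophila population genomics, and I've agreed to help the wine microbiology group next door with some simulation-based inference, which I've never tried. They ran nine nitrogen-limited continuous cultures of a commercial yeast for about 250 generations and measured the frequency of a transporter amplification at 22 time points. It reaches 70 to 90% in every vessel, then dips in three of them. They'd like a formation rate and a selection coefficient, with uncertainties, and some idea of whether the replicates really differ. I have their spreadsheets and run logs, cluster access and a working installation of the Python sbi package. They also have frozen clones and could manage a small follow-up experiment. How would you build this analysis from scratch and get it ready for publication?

I'd use neural posterior estimation on a stochastic chemostat simulator. With s near 0.1, Wright–Fisher can fit well and recover s yet overestimate the rate severalfold, because the rate absorbs timing errors.

1. Get generations, population sizes, dilution rates and feed nitrogen from the logs, and check whether the dips coincide with equipment or medium changes.
2. Model ancestral, amplified and other beneficial genotypes, allowing dips through clonal interference. Simulate nutrient-dependent (Monod) growth, washout and mutation from inoculation. Include initial amplification frequency and measurement noise.
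3. Try uniform priors of −8 to −2 for log10 formation rate and 0 to 0.3 for s, training on 100,000 simulations.
4. Check parameter recovery, interval coverage, prior sensitivity and posterior predictions. To use Wright–Fisher for speed, measure and correct its bias on chemostat simulations with known rates.
5. Fit vessels separately, keeping only the initial sweep if dips spoil the fit, then test whether shared parameters reproduce their spread. If not, go hierarchical.
6. Compete frozen clones against the ancestor under nitrogen limitation. Measuring s independently tightens the rate but cannot validate it.

Publish the joint posteriors, diagnostics, code and data, noting that the rate is model-dependent.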